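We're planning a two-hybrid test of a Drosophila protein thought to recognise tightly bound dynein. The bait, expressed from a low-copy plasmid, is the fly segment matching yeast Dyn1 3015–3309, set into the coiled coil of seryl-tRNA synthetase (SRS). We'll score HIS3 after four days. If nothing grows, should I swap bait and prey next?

Swapping would leave one thing unchanged: the seam between two coiled coils. Where helix alignment governs a domain's shape, that seam can trap a well-folded protein in a form that its partner barely recognises.

The yeast fragment that you copied behaves as the weak 89:82 register and can miss a two-hybrid interaction. Your fly bait may do likewise, so both orientations could give false negatives.

I'd rebuild the bait first. For yeast dynein, Dyn1 3097–3220 joined straight to SRS's helices binds microtubules about ninefold more tightly. The alternative, 3019–3309 cross-linked through K3077C/A3250C, needs non-reducing conditions, so reserve that design for a purified assay if your partner needs the stalk.

Since the fly boundaries are an extrapolation, purify both fly versions and compare their microtubule affinities. If the linker-free equivalent of 3097–3220 binds more tightly, repeat the two-hybrid test with it.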